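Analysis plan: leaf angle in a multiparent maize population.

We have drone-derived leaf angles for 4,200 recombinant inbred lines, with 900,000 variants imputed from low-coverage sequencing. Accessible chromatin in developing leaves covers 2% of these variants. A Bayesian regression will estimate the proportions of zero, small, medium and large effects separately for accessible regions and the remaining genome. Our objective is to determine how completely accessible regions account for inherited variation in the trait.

The split between classes will be calibrated against simulated traits before it is interpreted. Using all 4,200 lines, their actual genotypes and the estimated heritability, we will place 100%, 90%, 75%, 50% and 25% of causal variants in accessible regions. Replicates of each scenario will be fitted with the settings used for leaf angle. We will tabulate counts by class and component, together with variance shares, and report every scenario consistent with the observed table.

Direct reading is unsafe because these lines inherit long parental segments. A weak effect within an accessible region can be assigned to any of numerous correlated variants beyond it, understaterating enrichment. This transfer can be minor or can involve most fitted effects, so no correction factor will be borrowed from another population.

Outside counts and variance will be discounted only if our simulations show substantial transfer. Should the 100% scenario match, we will conclude that the counts demonstrate neither an outside contribution nor complete capture. The calibration assumes that causal variants are among those genotyped, which we will state.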